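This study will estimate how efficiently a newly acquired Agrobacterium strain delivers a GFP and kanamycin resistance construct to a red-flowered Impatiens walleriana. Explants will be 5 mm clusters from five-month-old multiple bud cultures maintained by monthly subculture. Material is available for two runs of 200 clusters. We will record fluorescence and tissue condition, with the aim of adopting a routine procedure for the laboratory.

The main factor will be the length of co-culture, with six days as the expected choice. A design confined to the conventional two or three days would probably make even an effective strain look useless, because this tissue transforms well only after six or seven.

Within each run, four plates of ten clusters will be randomly allocated to each of three, five, six, seven and nine days at 24°C in darkness. All will use agar-free filter paper carrying about 40 µL of inoculation medium per 100 mm dish. Such scant moisture limits overgrowth for up to ten days and makes the longer treatments feasible.

The primary outcome will be the percentage of inoculated clusters expressing GFP on day 14 after inoculation, so that every group has equal time to develop a signal. Brown and overgrown clusters will be tallied and kept in the denominator. Plates will be the replicates.

We will adopt the briefest treatment with close to peak expression and sound regeneration. The six-day expectation has only modest support, and nine days is exploratory. Stable, molecularly confirmed plants will be reported separately, with at most one event per cluster.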